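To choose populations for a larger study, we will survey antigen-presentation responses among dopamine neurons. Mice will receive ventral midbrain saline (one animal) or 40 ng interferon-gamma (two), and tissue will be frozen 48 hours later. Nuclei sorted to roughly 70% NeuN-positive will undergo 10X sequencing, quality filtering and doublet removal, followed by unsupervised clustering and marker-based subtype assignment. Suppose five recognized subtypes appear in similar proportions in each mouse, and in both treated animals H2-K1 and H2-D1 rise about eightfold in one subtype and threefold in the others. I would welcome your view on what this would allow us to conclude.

The subtypes are assigned from the same transcriptomes that interferon-gamma is perturbing, so a cluster could in principle represent a response state. If so, the strongest responders would group together and look like an especially sensitive subtype. That would most likely produce a cluster scarce or absent in the saline mouse, or deplete one subtype as another swelled. Here, all five recognized subtypes appear in similar proportions in every animal, including the control. Interferon's main targets are also largely distinct from the genes that define dopamine subtypes. The assignments can reasonably be taken at face value.

The result would indicate that all five subtypes raise MHC class I heavy-chain transcripts at 48 hours, with one showing roughly two to three times the fold induction of the others in both treated mice. With one control and two treated animals, those magnitudes are preliminary, but they are sufficient for choosing populations. Take the eightfold subtype forward as the candidate high responder, alongside at least one threefold subtype for comparison.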